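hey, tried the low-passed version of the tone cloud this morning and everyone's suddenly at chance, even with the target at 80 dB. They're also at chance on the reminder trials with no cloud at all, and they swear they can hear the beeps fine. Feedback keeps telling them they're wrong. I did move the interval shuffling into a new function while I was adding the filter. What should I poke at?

My bet is that the new shuffling function has separated the interval that gets played from the one that gets scored. Chance performance on audible beeps with no cloud points to bookkeeping, since masking can't explain those trials.

First, check that the function returns both the shuffled audio and the new target position, and that the caller uses both. The usual slip is shuffling the sounds while the answer key keeps its old value, or shuffling the key while playing the original order. Next, look for two separate random draws, one for playback and one for scoring, perhaps because the old shuffle line is still there. Then check whether the key is left over from the previous trial. In each case, the fix is to draw the target interval once per trial and use that value to build the audio, score the response and write the log. A simple reversal or a zero versus one indexing error is less likely, since with two intervals it would usually put people well below chance.

The quickest test is to run 20 no-cloud trials yourself, noting where you hear the beep and printing the key and recorded response. If the key never changes, it isn't being updated. If the beep never moves, you're playing the unshuffled audio. If both move but disagree, look for a second draw or a one-trial lag. If they agree, check the response coding, and if both intervals beep, look for a shared buffer.

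If nothing turns up, restore the last working version and add only the filter. Before anyone else runs, have a simulated listener pick the higher-energy interval from the final playback buffers on a few hundred no-cloud trials. It should score 100%.

You can rescore this morning's responses if you saved the audio or random seed, but I'd treat them as pilot data, because false feedback changes strategy and derails any adaptive track. Tell your listeners it was a bug, and give them some easy practice before restarting.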